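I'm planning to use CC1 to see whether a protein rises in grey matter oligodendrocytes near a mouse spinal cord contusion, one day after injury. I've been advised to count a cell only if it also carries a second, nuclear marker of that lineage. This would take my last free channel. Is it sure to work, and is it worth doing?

Yes, it is worth the channel. Neurons near the lesion show CC1 signal at one day, so without it a neuronal protein can look induced in oligodendrocytes. Requiring SOX10 should exclude them because neurons lack it, though that falls short of a tested guarantee.

Use a non-mouse SOX10 antibody, and leave CC1 off an adjacent injured section with everything else unchanged. If that channel still shows signal, claim only lineage identity, because SOX10 includes precursors. Report unconfirmed cells as unresolved, and keep CC1-only conclusions to white matter.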